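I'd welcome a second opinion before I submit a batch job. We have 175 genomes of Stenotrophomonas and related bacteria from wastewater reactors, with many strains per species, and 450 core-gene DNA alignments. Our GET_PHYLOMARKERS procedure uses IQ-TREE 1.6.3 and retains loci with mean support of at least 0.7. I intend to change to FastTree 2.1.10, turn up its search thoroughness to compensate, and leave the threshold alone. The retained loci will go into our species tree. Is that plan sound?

Keep IQ-TREE for the gene trees, and save time by running it in fast mode. With DNA from so many close relatives, FastTree's SH-like values can average far higher than SH-aLRT values. A threshold that rejects about half your loci under IQ-TREE can reject only about a tenth under FastTree.

Searching more thoroughly doesn't close that gap. It may come from FastTree's simpler model, or from how the programs handle identical sequences and near-zero branches, but neither explanation is settled.

Here is how I would set up the job.

First, build all 450 trees with ModelFinder, `-fast` and SH-aLRT, for example with the options `-m MFP -fast -alrt 1000`. Allow more time than FastTree would need.

Second, take the mean of the internal branch supports for each tree, divide it by 100, and retain the locus if the result is at least 0.7. That threshold is workable, although it isn't a proven optimum.

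Third, divide the number retained by 450. A fraction near one means the filter is contributing little. Put the fraction, program and threshold in your methods. Don't tighten the threshold just to shrink the set, since fewer loci need not mean a better species tree.

If that job won't fit your allocation, draw 30–50 loci and run them through both programs before committing to FastTree. With both sets of scores between 0 and 1, compare the pass lists and the rank orders. Where the pass lists agree, you can use FastTree at 0.7. Where the scores are displaced but the ranks agree, the first thing to try is a FastTree threshold that matches IQ-TREE's choices. That remedy is unproven, so verify it on loci outside your sample. Where the ranks differ substantially, no threshold can give you the same set.

Until you have confirmed that FastTree chooses the same loci, submit the job with IQ-TREE.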